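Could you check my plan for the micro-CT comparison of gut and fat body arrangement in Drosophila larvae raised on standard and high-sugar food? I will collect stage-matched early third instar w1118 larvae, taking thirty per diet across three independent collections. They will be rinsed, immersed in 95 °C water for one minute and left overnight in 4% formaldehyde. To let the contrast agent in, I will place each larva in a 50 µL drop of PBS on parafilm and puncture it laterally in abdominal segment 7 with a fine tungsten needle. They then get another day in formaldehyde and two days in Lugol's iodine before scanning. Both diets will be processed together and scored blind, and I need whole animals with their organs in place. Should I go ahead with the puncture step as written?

The main danger in puncturing a larva is that its body is pressurized. In a live animal, the body wall muscles squeeze the haemolymph, so even a small hole can push out a loop of gut or a lobe of fat body. That would disturb exactly the arrangement you want to compare.

Your larvae will be in a very different state when the needle goes in, though. A minute at 95 °C kills something that small almost immediately, ends muscle activity and coagulates much of its protein. The night in formaldehyde should add some firmness, and even if the intact cuticle slows its entry, the heat has already done the essential work. I would expect neither the pressure nor the freely moving contents needed to drive organs through the hole.

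The needle could still nick tissue immediately beneath it, but a fine lateral puncture in segment 7 is behind most of the midgut loops and should leave only a local mark. Drying is not a realistic concern in 50 µL of PBS, and a brief stay in buffered saline should do little to a fixed animal. Skipping the puncture would be the greater risk, since cuticle is a good barrier and you could end up with patchy staining. The opening also lets the second round of formaldehyde reach the interior before the iodine does.

Heat and Lugol's can both change tissue dimensions somewhat, but that is not caused by the puncture, and you are comparing arrangement between groups processed together. High sugar delays development, which your stage matching addresses, and blind scoring across three collections guards against expectation and one odd batch.

I am confident that the order of your steps removes the main reason to worry about piercing the animals. Go ahead with the puncture as written.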